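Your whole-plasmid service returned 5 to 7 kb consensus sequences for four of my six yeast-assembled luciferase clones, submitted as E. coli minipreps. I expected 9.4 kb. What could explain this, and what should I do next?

Most likely those four clones really are smaller plasmids. Yeast readily recombines repeated sequences, so a promoter, terminator or tag used twice can delete everything between the copies. If your other two clones are 9.4 kb and match the design, carry on with those.

Align each short consensus to your map and look at the breakpoints and read-length histogram. That should separate these causes:

1. Recombination between repeats gives deletions with one repeat copy left at the join, often identical across clones. Replace or recode one copy if you rebuild.

2. An empty or partial assembly lacks whole fragments, while carried-over template matches a parent plasmid. Use unique 40 to 60 bp overlaps, treat plasmid-derived PCR products with DpnI, and gel-purify the backbone. If the same PCR fragment keeps dropping out, especially one over 3 to 4 kb, its ends may be incomplete despite a normal-looking band. Before rebuilding, reamplify it with 20-base primers matching its outermost bases. If it fails while a correct clone amplifies, remake it with another polymerase.

3. Deletion in E. coli is more likely if colonies varied in size or cultures grew slowly. Retransform the yeast DNA into a strain such as NEB Stable, grow at 30 °C, and include small colonies among your picks.

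4. A mixed prep can yield a consensus for only the smaller plasmid. If there is also a read peak near 9.4 kb, retransform diluted DNA and pick single colonies.

To confirm, digest about 300 ng of each miniprep with an enzyme that cuts once in the retained backbone, since uncut plasmid is unreliable for sizing. A 5 to 7 kb band supports the consensus, and an additional 9.4 kb band suggests a mixture. A lone 9.4 kb band points to a sequence assembly error or sample mix-up, so request reanalysis and include the gel.

If you still need a correct clone, screen 12 to 24 yeast colonies by PCR across the junctions, especially around the missing region. Include the original yeast clones, because intact junctions there suggest the loss happened during rescue. Rescue two or three positives and digest several bacterial clones from each before sequencing.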